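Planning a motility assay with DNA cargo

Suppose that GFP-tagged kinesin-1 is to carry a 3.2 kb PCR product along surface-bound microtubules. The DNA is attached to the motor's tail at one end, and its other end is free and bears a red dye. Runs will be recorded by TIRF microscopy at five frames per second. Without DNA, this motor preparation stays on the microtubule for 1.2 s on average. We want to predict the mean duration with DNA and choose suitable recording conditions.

Predict about 1.6 to 1.8 s, and record long enough to accommodate a doubled mean. Negligible drag suggests no change, but slowly diffusing DNA probably keeps a detached motor nearby until it rebinds, merging runs between frames. If a fraction p of escapes is prevented, τ_cargo = τ_bare/(1 − p). The 35 to 50% increase is a tentative planning value, so check it by scoring red-labeled runs separately from DNA-free runs in the same movie. Do not apply it to an anchored, taut tether, whose recoil exposes detachments as backward slips.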